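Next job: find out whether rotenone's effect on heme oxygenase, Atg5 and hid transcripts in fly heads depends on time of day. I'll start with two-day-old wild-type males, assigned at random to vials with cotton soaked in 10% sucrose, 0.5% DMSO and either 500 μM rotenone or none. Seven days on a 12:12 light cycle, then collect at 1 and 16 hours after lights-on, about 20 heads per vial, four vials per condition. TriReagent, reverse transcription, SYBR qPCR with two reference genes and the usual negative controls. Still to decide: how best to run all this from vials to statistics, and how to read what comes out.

Let's go through what the flies encounter. DMSO can affect stress genes, but 0.5% is modest and both groups get it. To mislead us, it would have to nearly saturate these responses or strongly alter rotenone's action at one time of day, and neither is likely. The protein-free sucrose diet may raise baseline autophagy, but it too is shared, so it simply defines the conditions of our result.

Next comes delivery. Rotenone is poorly soluble, sticks to surfaces and degrades in light, so 500 μM is a nominal dose. Fresh, well-mixed suspension on equally moist cotton each day should maintain exposure, and a week of cumulative treatment should limit the influence of the last meal.

Then there is collection. Sixteen hours after lights-on is four hours into darkness, so we collect under dim red light. Snap-freezing without anaesthesia leaves no time for a transcriptional response to handling.

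The design works, then. We use sixteen separate vials, record deaths, separate heads while frozen and treat each vial as one replicate. We DNase-treat the RNA, balance conditions across batches, and check primer efficiencies and reference stability across both time and treatment. For each gene, we subtract the mean reference Ct and fit a two-way ANOVA to ΔCt with treatment, time and their interaction, correcting across the three genes. The interaction answers our question, and we report rotenone's fold change against vehicle at each time with confidence intervals. Significance at only one time does not establish time dependence, and a null interaction at two time points cannot exclude it elsewhere in the cycle.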